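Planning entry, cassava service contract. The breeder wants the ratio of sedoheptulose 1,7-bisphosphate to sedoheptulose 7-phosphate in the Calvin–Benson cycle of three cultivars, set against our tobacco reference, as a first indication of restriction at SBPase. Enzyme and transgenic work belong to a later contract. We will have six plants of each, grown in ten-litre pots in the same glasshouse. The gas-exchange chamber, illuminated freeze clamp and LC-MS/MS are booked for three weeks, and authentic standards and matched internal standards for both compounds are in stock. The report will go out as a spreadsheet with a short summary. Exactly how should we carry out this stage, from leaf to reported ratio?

The measured ratio represents the Calvin–Benson cycle only if both compounds are captured unchanged and come mainly from photosynthesising chloroplasts. These pools turn over within seconds, but the illuminated clamp deals with that. Matched internal standards added at extraction correct for losses and for different ion suppression in the two species. Ten-litre pots and a shared glasshouse leave little difference in growth history, provided positions and sampling order are randomised.

The tissues themselves remain different. Cassava has latex, phenolics and cyanogenic glucosides, which are chiefly recovery problems covered by the standards. More serious is that extraction pools every compartment. Sedoheptulose 7-phosphate also belongs to the pentose phosphate pathway, and any substantial pool outside the active cycle would lower the ratio and conceal a restriction. Nothing supplied establishes that cassava and tobacco have equal active fractions. A standard would quantify an inactive pool perfectly, and replicates would agree.

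Darkened leaves cannot supply a clean subtraction, because darkness changes the cycle's own pools. Labelling with ¹³CO₂ can distinguish them, since active intermediates label within minutes while a disconnected pool stays unlabelled. It uses the booked chamber and spectrometer, but cannot be added after harvest. Labelled metabolites may overlap with isotopic internal standards, so amounts and labelling need separate samples.

Sample all 24 plants in randomised order at steady photosynthesis under identical conditions, clamp in the light, extract cold with internal standards and quantify against authentic standards. An inactive cassava pool is an unproven but credible risk, so also clamp a matched leaf per plant after twenty minutes in ¹³CO₂, analysing it unspiked. Multiply each amount by its fraction of labelled molecules, and report that active-pool ratio, with confidence intervals, beside the whole-leaf ratio.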